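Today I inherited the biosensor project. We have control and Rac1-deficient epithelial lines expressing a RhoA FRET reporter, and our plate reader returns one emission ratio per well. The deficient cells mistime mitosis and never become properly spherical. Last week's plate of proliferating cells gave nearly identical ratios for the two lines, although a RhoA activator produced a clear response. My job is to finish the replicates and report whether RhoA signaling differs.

I should add wells synchronized in G2 and at G1/S before running more replicates. A whole-well ratio pools cells much as a lysate does, so an increase confined to the few approaching mitosis will hardly move it. The activator only shows that I can detect a response shared by most cells.

Each line gets vehicle wells, wells blocked twice with 2 mM thymidine, and wells given about 9 µM RO-3306 for 16–20 hours, all finishing together at similar subconfluent density. A DNA-content pilot will identify the shortest blocks that enrich both lines comparably without killing them. I will read the G2 wells with the inhibitor still present, because the deficient cells could reach mitosis first after washout. Sister wells can supply cyclin and phospho-histone H3 blots.

I will compare the lines within each treatment over three independent platings. G2 is my best guess, though it rests on a single cell model. Since the drug could itself shift signaling, I will also film unarrested divisions to see whether Y-27632 repairs their shape.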